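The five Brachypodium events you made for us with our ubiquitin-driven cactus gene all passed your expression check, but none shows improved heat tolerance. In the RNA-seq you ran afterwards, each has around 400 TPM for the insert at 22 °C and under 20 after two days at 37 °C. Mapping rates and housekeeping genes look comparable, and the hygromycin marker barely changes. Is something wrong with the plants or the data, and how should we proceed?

The drop is most likely real, and points to the cassette failing at 37 °C. Five independent events argue against position effects, and the steady marker and housekeeping genes argue against bad libraries. The tolerance result is therefore inconclusive, and passing our expression check did not establish expression under heat.

My first suspect is heat-dependent decay or misprocessing of the transcript, because the usual maize ubiquitin promoter generally stays active in heat. Reduced promoter activity comes next, and is less likely still if the marker uses the same promoter.

We should first inspect the existing reads for truncation or abnormal splicing, and confirm the drop by random-primed RT-qPCR at both ends of the insert, using references that are stable in heat. Then we should sample three events at 0, 2, 8, 24 and 48 hours, alongside 22 °C controls. If the construct has the ubiquitin intron, unspliced RNA in DNase-treated samples gives a rough measure of transcription. Steady precursor with falling mRNA suggests decay or processing, while both falling suggests the promoter. If an unrelated reporter with the same promoter and terminator holds steady, suspect the cactus sequence.

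For an RNA problem, we'd recode the gene and change its untranslated regions and terminator. A foreign transcript can match a host microRNA by chance, so we'd search it against Brachypodium's heat-induced microRNAs and disrupt candidate sites with synonymous changes, though a match alone doesn't prove cleavage. For a promoter problem, we'd try rice actin or a heat-inducible promoter, testing in heated protoplasts before retransforming. We'd choose new events by their expression at 37 °C and test them beside the originals and wild type.

Keep these plants and measure the protein too. If it persists through the heat, the negative phenotype is more believable, and rebuilding may not help.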